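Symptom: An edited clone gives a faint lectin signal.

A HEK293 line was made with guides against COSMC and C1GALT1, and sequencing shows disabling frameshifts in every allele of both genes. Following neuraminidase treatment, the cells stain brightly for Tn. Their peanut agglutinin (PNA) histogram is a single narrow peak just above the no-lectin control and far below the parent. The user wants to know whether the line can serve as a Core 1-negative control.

Reading this signal as leftover Core 1 would hold up a suitable control for no good reason. That concern belongs to cells lacking COSMC alone. In those cells, the presumed pseudogene COSMC2 appears able to serve as an inefficient replacement chaperone, leaving some Core 1 synthase active and some real PNA staining.

This line also lacks C1GALT1, which is the synthase itself. A replacement chaperone has no enzyme to assist, so deleting COSMC2 or measuring its expression would add nothing. The single low peak also gives no sign of contaminating parental cells.

Treat the small shift as ordinary background from nonspecific sticking or binding to other glycans. Cells exposed to a labeled lectin commonly read a little higher than cells given none.

Go ahead and use the line as the Core 1-negative control. Give it the same neuraminidase treatment, PNA concentration and instrument settings as the test samples. Set the negative gate on its peak, and subtract its signal when reporting relative PNA binding in other derivatives of the same parent.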